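If you made collagen gels, you'd assume that something added purely for optical clarity would leave the setting alone. But iodixanol, used to match the gel's refractive index to that of cells, stops collagen assembling into fibrils at well below the matching concentration. Whatever our reason for adding a lot of something, it joins in the chemistry.

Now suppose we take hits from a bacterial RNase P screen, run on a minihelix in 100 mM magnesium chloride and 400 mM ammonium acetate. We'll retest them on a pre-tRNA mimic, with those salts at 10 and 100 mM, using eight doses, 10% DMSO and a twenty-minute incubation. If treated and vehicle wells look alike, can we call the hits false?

Ask what is there in quantity, purely for convenience. Such an ingredient so outnumbers the reactants that slight interactions can stall them. DMSO is our iodixanol, and cleavage is our gel setting. If the vehicle wells barely react, an inhibitor has almost nothing left to inhibit, and we throw away good compounds.

Collagen can't tell you the limits, so you need to learn them. RNase P can take 30% DMSO with the minihelix in high magnesium and salt, yet only about 2% with the mimic in the leaner buffer. Destabilised RNA is a possible explanation, but it's untested. Before judging those hits, titrate DMSO from zero to 10% in the new assay. If your doses need more than it tolerates, dissolve fresh solid in PEG 200, check solubility and PEG tolerance, and repeat the curves beside a solvent-free control.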